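In the mucus of a young squid, symbiotic bacteria gather into clumps. One strain makes especially large ones when it carries a plain fluorescent label. Give it a sensor for an internal signalling molecule instead, and it forms small, diffuse groups, possibly because it makes so much sensor protein.

Now take a mammalian cell expressing a probe for the membrane lipid PI3P. By binding the lipid, the probe withholds it from the cell, and the central recycling compartment disperses. Even dimly labelled cells are affected. Both tools deliver a signal while rearranging what they were meant to show. Keep them in mind for this proposal.

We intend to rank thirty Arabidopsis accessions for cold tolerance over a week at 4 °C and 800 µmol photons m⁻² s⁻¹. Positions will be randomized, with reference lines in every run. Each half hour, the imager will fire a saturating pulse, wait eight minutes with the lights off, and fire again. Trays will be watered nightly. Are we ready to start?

Ask where the instrument intervenes in the biology, because whatever it does there will be recorded as natural behaviour. Our flashes and blackouts correspond to the sensor and the lipid probe, and they act directly on photosynthesis. You may object that the flashes contribute very little light, but remember those dim cells. We risk depressed efficiencies, and a ranking that partly reflects tolerance of being measured.

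Analogy won't supply a safe interval. That comes from experience with chilled Arabidopsis, where measuring more often than hourly can cause substantial inhibition, plausibly because cold slows repair. The effect hasn't been quantified. So before starting, change thirty minutes to sixty, and shorten the darkness to two minutes, since longer periods can also stress plants. Add a set measured only before dawn, and extend the interval if the hourly set's Fv/Fm slips below theirs.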